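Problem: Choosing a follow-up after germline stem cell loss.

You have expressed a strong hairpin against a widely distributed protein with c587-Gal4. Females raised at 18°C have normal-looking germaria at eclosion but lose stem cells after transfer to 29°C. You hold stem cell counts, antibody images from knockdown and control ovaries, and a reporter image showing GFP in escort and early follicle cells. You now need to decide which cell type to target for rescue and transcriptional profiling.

The usual choice is escort cells, because they are green, but this excludes cap cells without testing them. Expect c587 to lower the protein there too, even with an adult-only shift. Silencing probably needs less Gal4 than visible GFP does, and larval knockdown may persist. You could end up profiling the wrong population.

1. Reopen the antibody images and find cap cells anatomically, or restain with PZ1444 on the same temperature schedule.
2. For every cell type, divide background-corrected knockdown intensity by that type's background-corrected control intensity. Check staining consistency in germ cells that express the target.
3. Repeat with an independent hairpin and with unshifted females. Normal anatomy at eclosion does not demonstrate normal protein levels.
4. If cap cells are depleted, treat the stem cell loss as arising in cap cells, escort cells or both. Separate these with another driver or cell-specific, RNAi-resistant rescue, validated by staining, before profiling.

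Support for cap cell depletion is limited to a few targets. Weak hairpins or stable proteins may spare them, which step 2 will reveal.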